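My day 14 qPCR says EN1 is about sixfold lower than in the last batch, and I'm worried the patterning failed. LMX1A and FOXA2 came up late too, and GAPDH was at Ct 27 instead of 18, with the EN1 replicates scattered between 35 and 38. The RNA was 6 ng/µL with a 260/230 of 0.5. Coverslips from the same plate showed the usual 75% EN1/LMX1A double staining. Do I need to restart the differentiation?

No, keep the differentiation going. Your usual 75% EN1/LMX1A double staining from the same plate is good evidence that patterning worked, and the qPCR points to a poor RNA prep.

GAPDH is nine cycles late, equivalent to roughly 500-fold less amplifiable template, which also explains the late LMX1A and FOXA2. At Ct 35 to 38, EN1 is near the detection limit, so the sixfold difference is not interpretable. Low input is the likeliest cause, possibly with degradation or inhibition from guanidine or phenol carryover. Absorbance readings are unreliable at 6 ng/µL, so you may have much less RNA than that.

If you need the qPCR, extract again from a spare well or a pellet at the next replating, ideally at least 500,000 cells. Add an extra ethanol-based wash, spin the column dry and elute in 20 to 30 µL. Reverse transcribe equal amounts of this and the previous batch's RNA together, and check that GAPDH is back near 18 before comparing them.

If this RNA is all you have, run the cDNA neat and diluted fivefold. A delay of about 2.3 cycles in GAPDH argues against PCR inhibition, while a smaller shift suggests a cleanup is worth trying. Otherwise, record the qPCR as a technical failure and use the staining as this batch's quality check.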